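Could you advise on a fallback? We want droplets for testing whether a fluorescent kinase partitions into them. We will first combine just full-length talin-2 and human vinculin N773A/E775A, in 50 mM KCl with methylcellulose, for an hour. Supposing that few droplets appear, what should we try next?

Your plan removes one barrier and scores only the final outcome. A parallel mechanism can conceal such a change. Plant mutants with impaired cell-to-cell channels still spread a leaf-bleaching RNA, probably because it also travels through sap and other channels.

Similarly, vinculin has two head–tail contacts, and the one your mutant spares keeps it shut. An empty field is likely, and could persuade you to abandon a workable system.

Next, add the tail substitutions K944Q/R945Q/K1061Q to N773A/E775A in full-length vinculin. Without another activator, talin-2 condenses only when both contacts are disrupted. Skip the isolated talin-binding domain, which doesn't make droplets. Try 1 to 6 µM of each protein with 0.25% methylcellulose, and confirm that droplets fuse before introducing your kinase.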